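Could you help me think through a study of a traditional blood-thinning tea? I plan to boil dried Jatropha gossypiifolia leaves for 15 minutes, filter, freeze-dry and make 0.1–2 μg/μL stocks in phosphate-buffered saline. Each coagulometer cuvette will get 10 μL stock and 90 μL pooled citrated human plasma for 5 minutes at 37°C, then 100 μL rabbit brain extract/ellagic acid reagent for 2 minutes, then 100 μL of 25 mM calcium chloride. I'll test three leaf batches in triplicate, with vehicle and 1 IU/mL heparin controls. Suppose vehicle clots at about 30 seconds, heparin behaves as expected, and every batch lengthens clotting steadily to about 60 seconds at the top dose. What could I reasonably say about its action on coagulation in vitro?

Your assay is an activated partial thromboplastin time (aPTT), which reports on the intrinsic and common pathways. Plant acids and polyphenols can bind calcium, so it is worth checking whether the extract could simply be using up your trigger. Each cuvette receives 2.5 μmol of calcium and at most 20 μg of extract. Even if all of that were a small chelator of roughly 200 g/mol, binding one-to-one, it would remove only about 0.1 μmol, or 4%. Allowing for the citrate, free calcium would remain in the millimolar range, so chelation could not plausibly double the clotting time.

The vehicle gives a normal baseline, heparin shows that the assay responds, and the dose response repeats across three batches. You can reasonably say that the aqueous leaf extract has reproducible, concentration-dependent anticoagulant activity in vitro. It roughly doubles the aPTT at 0.2 μg/μL in the plasma incubation (about 0.067 μg/μL in the final reaction), consistent with inhibition somewhere in the intrinsic or common pathway.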